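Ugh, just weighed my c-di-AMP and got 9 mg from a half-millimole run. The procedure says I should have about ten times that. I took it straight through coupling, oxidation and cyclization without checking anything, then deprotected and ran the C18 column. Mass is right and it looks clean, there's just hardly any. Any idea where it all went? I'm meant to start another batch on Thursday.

My bet is that water spoiled the coupling or cyclization, and the column removed the evidence. Before Thursday, run LC-MS on any saved crude, washes and side fractions to separate these possibilities.

1. Mostly monomers means the coupling failed. Check the amidite by phosphorus NMR (near 149 ppm), evaporate both partners three times from dry acetonitrile, and work under argon.

2. Linear dimer points to the cyclization. Dry it by evaporation from anhydrous pyridine and use fresh condensing agent, typically 3 to 3.5 equivalents for DMOCP. If you see larger oligomers instead, dilute further.

3. Product in the flow-through means it never stuck to the C18. Evaporate all organic solvent and reload in aqueous triethylammonium acetate. Check any filtered solids too.

4. Masses 114 or 228 too high mean TBS groups survived, if you used them. Treat that material again with triethylamine trihydrofluoride at about 50 °C.

On Thursday, check a quenched drop after every step, including detritylation, and only move on once the starting material has nearly gone. Keep every layer until you have weighed the product. If there is nothing left to analyse from this batch, run 0.1 mmol first, and if cyclization still struggles, purify the linear dimer beforehand.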